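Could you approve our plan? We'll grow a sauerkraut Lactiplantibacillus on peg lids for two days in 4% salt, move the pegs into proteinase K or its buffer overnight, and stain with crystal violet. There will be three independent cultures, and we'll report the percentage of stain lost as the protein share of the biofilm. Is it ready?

Your subtraction assumes that digestion removes one ingredient and leaves the rest staining as before. But breaking part of a structure can expose more of the remainder to dye. On your pegs, extra uptake could hide real losses, making the protein share too small or even negative.

I'd revise it first. Protease, like periodate, can raise staining in another lactic acid bacterium, possibly by loosening cells that remain attached. Your strain may or may not follow suit, so reserve pegs for cell counts. More dye without more cells would suggest that it does.

Add cell-free pegs as blanks, report the corrected ratio of treated to control without calling it composition, and test both directions. Include DNase I with its own buffer control too. DNA may be the scaffold even at this age, and the enzyme can work despite salt.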